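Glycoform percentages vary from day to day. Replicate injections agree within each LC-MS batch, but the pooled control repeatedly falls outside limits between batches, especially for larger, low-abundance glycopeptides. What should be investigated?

Start with day-to-day changes in source conditions and ion transmission. Glycoforms respond unequally to these, so normalising doesn't cancel the drift. Compare good and bad batches for cone cleanliness, probe position, temperatures, gas flows, calibration and charge state distribution. Then standardise cleaning, lock the settings and sum the main charge states. If failing batches show extra signal from smaller glycoforms at the larger ones' retention times, suspect in-source fragmentation. See whether it falls with lower desolvation temperature, gas flow and capillary voltage, which on some instruments matter more than cone voltage.

Preparation is the next suspect, because replicate injections don't test it. Incomplete digestion, variable enrichment recovery and adsorption can all bias the profile. Check missed cleavages, and standardise enzyme lot, digestion time, vials and autosampler waiting time. With HILIC cleanup, control the acetonitrile percentage closely.

To separate the two, freeze single-use aliquots of one digest at -80 °C and run one beside a freshly prepared control in three to five batches. If both move, investigate the LC-MS, and if only the fresh one moves, investigate preparation or control storage. For a quicker first look, rerun retained digests from passing and failing days together. Agreement points to the measurement.

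Also inspect the weak peaks for clipped acquisition windows, inconsistent baselines or dropouts, keeping the injected amount and the glycoforms in the denominator constant. If only peaks near the quantitation limit fail, increase load or dwell time, and check that the limits were derived from between-batch precision.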